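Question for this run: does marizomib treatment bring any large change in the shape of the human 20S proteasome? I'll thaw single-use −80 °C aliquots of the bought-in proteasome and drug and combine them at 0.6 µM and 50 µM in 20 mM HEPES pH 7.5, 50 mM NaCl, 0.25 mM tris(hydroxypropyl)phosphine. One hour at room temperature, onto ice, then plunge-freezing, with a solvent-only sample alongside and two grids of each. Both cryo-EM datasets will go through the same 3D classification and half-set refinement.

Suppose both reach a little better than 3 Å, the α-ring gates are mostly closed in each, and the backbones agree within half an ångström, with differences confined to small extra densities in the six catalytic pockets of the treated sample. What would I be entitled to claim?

An unchanged structure is only informative if the drug actually bound, so I would first consider whether it survived long enough. Marizomib's β-lactone hydrolyses in water, and the phosphine is a possible competing nucleophile. However, you have 50 µM drug against 3.6 µM sites, and acylation is fast at that concentration, so nearly all of it would have to vanish almost immediately to prevent labelling. Extra density in all six pockets, absent from the solvent control, is direct evidence that this didn't happen. It doesn't prove complete occupancy, but it makes a mostly unbound sample unlikely.

The other question is whether averaging could conceal a change. Classification can miss rare or very mobile states, and these may be discarded with poor particles. To overturn your result, though, a substantial share of the treated barrels would have to change shape and then be lost or blurred out. With the same processing, similar resolution and the drug visible in the very map whose backbone is unchanged, that is unlikely. At better than 3 Å, subunit movements of a few ångströms or a general opening of the gates would be obvious.

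You would be entitled to claim that marizomib occupies the β1, β2 and β5 sites in both rings without causing a large conformational change in the predominant state of isolated human 20S proteasome under these conditions. The backbones agree within 0.5 Å, the gates remain mostly closed, and the detectable differences are local to the catalytic pockets. That leaves room for subtle side-chain shifts or altered dynamics and doesn't extend to regulator-bound proteasomes, but it is a sound negative answer to the question you set for this run.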